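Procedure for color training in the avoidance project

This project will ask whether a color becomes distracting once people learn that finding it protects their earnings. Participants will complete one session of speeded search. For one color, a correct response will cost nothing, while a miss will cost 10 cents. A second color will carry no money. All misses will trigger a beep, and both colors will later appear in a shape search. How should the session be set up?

1. Keep the 10-cent miss charge. Such charges cause trouble when the aim is to punish attending, because they make finding the target pay. This project studies avoidance, so that incentive is exactly what participants should learn.

2. Train both colors as targets and counterbalance their roles, so that neither hue nor having been a target explains a difference.

3. Run the shape search without money, so that the payoffs no longer apply. Compare response times with the two distractors as usual, and report the difference as the effect of avoidance training.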